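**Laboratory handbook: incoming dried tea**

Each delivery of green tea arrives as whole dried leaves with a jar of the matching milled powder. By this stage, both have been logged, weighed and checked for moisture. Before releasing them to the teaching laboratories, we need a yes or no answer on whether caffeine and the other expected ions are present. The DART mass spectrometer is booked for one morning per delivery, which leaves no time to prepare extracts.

Run both forms inside filter paper. A whole leaf looks safe to hold in forceps, but it can scorch and shed fragments into the inlet, contaminating later runs just as powder does.

1. Put on gloves to keep skin residues off the paper. Fold a 7 cm disc of qualitative cellulose filter paper (80 g/m²) in half twice and open a cone.
2. Put 10 mg of leaf or 20 mg of powder in the tip. This step matters most, because the paper retains solids while desorbed compounds pass through.
3. Clamp the cone shut by pressure alone. Glue and staples would introduce foreign material.
4. Set the source outlet 3 cm from the inlet and fix the tip on the central gas axis. Keep the holder outside the stream, and use a height stop so that exposures match. A printed plastic frame with an open window works, whereas ordinary clamps are untested.
5. Select positive mode and helium at 3 L/min. Start leaves at 350 °C with the grid at 50 V, and powder at 200 °C and 350 V, each for 30 s.
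6. Run an empty mounted cone at each setting first, so that background is recognised. Ambient ions near m/z 114.091, 149.023 and 279.159 are common.
7. Run a representative sample in triplicate, because these settings are only starting points. Adjust height and temperature until the weakest target consistently exceeds a signal-to-noise ratio of 3. Stay within 400 °C and one minute to protect paper and tea.
8. After strong samples, repeat the blank and look for particles on the interface and for scorching. Evidence for cleanliness is largely visual and comes from one instrument, so these checks matter.

Minor ions may fall to about a third of their bare signal-to-noise ratio. Send trace or quantitative questions for extraction and LC-MS/MS.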